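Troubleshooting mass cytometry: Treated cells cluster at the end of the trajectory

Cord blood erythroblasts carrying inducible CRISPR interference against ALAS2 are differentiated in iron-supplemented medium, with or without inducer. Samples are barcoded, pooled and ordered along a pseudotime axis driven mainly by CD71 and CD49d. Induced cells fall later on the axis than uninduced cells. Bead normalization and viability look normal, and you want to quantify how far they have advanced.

**Possible cause:** The algorithm reads dim cells as late cells. When heme is lacking and iron accumulates, both antigens can decline in erythroblasts that are actually less mature. Metal tags measure the same proteins as fluorescent ones, and two channels can share one biological bias.

**Check:** The instrument destroys cells, so reserve an aliquot for May-Grünwald-Giemsa cytospins. Stage them blind by size and nuclear condensation, and take the direction from those counts. Assess loading with Prussian blue and a labile iron probe. Then restage induced cells given 1 mM 5-aminolevulinic acid throughout differentiation. Restored heme, more late forms and fewer ring sideroblasts point to maturation held back by heme shortage.

**Remedy:** If the slides contradict pseudotime, report the conflict and stop matching cells by pseudotime bin or marker gate. For each downstream measurement, use an earlier uninduced harvest whose morphology is no further along than the induced sample's.

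**Limits:** Support for this effect is narrow, and iron is only its suspected cause. No established adjustment repairs the axis, and measuring speed requires a real time course.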